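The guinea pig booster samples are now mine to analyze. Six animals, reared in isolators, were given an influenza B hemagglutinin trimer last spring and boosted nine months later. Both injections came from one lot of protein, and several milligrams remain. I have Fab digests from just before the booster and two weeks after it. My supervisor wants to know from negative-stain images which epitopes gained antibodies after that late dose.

This is a recall response, so do I need older strains? They matter when a different, related antigen did the priming, because recalled Fabs may grip that antigen yet slip off the vaccine protein during purification. Here, isolator-reared animals received the same lot twice. The priming antigen is the vaccine antigen, so it is all I need.

I will complex each bleed separately with that protein, keep purification and staining delays equal, and score sites that appear or increase after the booster. Anything I cannot see gets recorded as undetected.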